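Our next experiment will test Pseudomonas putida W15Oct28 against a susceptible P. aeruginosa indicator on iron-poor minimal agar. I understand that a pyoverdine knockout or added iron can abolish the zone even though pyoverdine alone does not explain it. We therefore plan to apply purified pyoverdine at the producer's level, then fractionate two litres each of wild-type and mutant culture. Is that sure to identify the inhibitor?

It will show whether pyoverdine suffices, but it cannot guarantee an identification.

1. A colony's zone comes from pyoverdine, P, together with its other products, R.
2. Assume that losing the pathway also removes an antimicrobial within R. This is the likely explanation, possibly through shared machinery or signalling, although the mutant might instead be too iron-starved to make it.
3. The knockout then changes P and R together. Iron represses the same pathway, so it does not separate them either.
4. Purified pyoverdine supplies P without R. A matching zone, abolished by iron loading, would establish sequestration. For this pairing, expect it to fall short. Inhibition only beside the mutant would leave growth rescue, signalling and synergy to investigate.
5. A shortfall directs you to R, whose highly hydrophobic fractions inhibit on their own. One workable route is extraction with 0.4 volumes of ethyl acetate, followed by reversed-phase HPLC with a hold at 100% acetonitrile. Test every fraction and the aqueous phase from both strains. Yields can be under a milligram per litre.

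Go ahead, and claim only that the gene and low iron are required until a purified compound reproduces the zone at realistic levels.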